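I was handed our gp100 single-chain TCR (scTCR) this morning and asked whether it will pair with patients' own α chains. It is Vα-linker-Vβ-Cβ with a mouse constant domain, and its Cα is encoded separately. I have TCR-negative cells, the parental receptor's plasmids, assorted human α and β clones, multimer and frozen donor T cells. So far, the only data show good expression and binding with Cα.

My first thought is to add an α and look for surface Vβ. But what would a positive mean? An α with no other partner will nearly always rescue the scTCR. Patients' cells will have β to capture that α and our Cα to occupy the scTCR. I could throw away a good receptor unless I put both competitors back.

So I need the scTCR alone, with Cα, with α, with α plus full-length β, and with α plus Cα both with and without β. I will try the parental α and several unrelated human ones, since their strengths vary. Mouse constant regions on those chains would exaggerate pairing. The parental β would rebuild the original receptor, so I will pick an unrelated one that my Vβ antibody ignores.

Can multimer tell me whether Vα has been displaced? It cannot yet, because borrowing the α chain's constant domain also allows binding. I need a CDR3α point mutant that expresses with Cα but does not bind. Any binding that intact parental α restores is then replacement. Both versions go through every mixture.

I will read multimer and the scTCR's Vβ, remembering that Vβ includes correct assembly wherever I supply Cα. CD3 would count ordinary αβ receptors. My summary from Vβ fluorescence will be (with α and β − alone)/(with Cα − alone). It is unvalidated and has no pass mark, so I need replicates. I am hoping for a small ratio, little restored binding, and strong binding by the unmutated receptor when α and Cα compete.

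A clean cell line could still miss something. I will therefore give donor T cells the mutant with parental α, using mutant with Cα as background, and test staining and function. Saturating peptide would magnify a small effect, so I will titrate it and include targets that process gp100 themselves.

If mispairing survives, I will try a disulfide joining Vα to the linker's C-terminal end, though it may leave Cα borrowing. My report must say that this approach rests on few constructs and does not prove safety.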